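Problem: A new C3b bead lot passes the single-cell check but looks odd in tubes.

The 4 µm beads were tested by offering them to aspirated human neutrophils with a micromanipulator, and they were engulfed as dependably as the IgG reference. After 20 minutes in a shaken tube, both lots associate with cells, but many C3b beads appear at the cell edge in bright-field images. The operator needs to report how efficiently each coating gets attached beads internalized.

The beads associated with a cell are a mixture of engulfed and merely attached ones, and a quencher that cannot enter the cell darkens only the attached ones. The fluorescence that survives therefore measures internalization.

Likely cause: The lot may be fine. Bound C3b beads often stay outside in suspension, even though pipette-held cells engulf them as readily as IgG beads. The single-cell check describes mechanics and cannot rank the coatings.

Remedy: Base the report on freely mixed samples.

1. Prepare beads with a covalently linked Atto647 oligonucleotide, plus FITC to follow total association. Apply C3b and IgG at equal densities, and retain an unopsonized control.
2. Shake roughly ten beads per neutrophil at 37°C without serum, initially for 10–25 minutes. Reduce the coating if uptake has plateaued, since saturation conceals differences.
3. Transfer to ice and divide each sample. Add the complementary BlackBerry Quencher oligonucleotide to one portion at 1 µM final and buffer to the other. Fix both after ten minutes on ice.
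4. Run cells and free beads together by flow cytometry, using separate gates. Calculate r as quenched divided by unquenched free-bead signal. Expect nearly zero.
5. Record background-subtracted mean Atto647 for the whole neutrophil gate, with quencher (Q) and without (U).
6. Report (Q/U − r)/(1 − r), pairing coatings by donor. This assumes that the dye is equally bright inside cells. Avoid the percentage of fluorescent cells, which can hardly change when most beads are quenched.

Verification: Locate beads in confocal stacks. Also give cells 30 minutes on coverslips of matched opsonin density, then score attachment and spreading separately, preferably by reflection interference contrast. Expect most to attach to either surface but fewer to spread on C3b.

Limits: No general factor converts pipette scores into suspension efficiencies. Forced contact is only a possible explanation, so equalize bead size, temperature, antibody source and cell isolation before investigating it.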